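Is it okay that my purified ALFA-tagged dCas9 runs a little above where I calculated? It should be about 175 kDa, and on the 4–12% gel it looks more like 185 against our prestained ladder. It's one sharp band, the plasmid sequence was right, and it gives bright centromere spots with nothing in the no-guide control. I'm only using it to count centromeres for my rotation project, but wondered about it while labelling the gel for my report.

Yes, that's fine. The difference is only about 6%, which is ordinary for a protein this large. Prestained markers give approximate sizes that shift with the gel and running buffer, and the top of the gel is compressed enough that 10 kDa is a very small distance. One sharp band, the correct sequence and bright guide-dependent spots are good evidence that you have the right protein, so carry on counting.

For the report, label the ladder with the manufacturer's sizes for your buffer system and mark the band as ALFA-tagged dCas9. The legend could read, "Purified ALFA-tagged dCas9 (predicted mass 175 kDa) migrated at approximately 185 kDa on a 4–12% gel relative to prestained standards."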